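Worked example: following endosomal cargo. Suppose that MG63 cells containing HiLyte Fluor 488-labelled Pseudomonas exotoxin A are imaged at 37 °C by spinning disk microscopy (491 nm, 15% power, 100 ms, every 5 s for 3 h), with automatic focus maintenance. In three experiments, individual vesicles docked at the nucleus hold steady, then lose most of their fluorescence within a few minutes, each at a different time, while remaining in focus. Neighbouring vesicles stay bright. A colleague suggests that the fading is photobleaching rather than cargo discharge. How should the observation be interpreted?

Let's start with what bleaching would look like. We deliver 2,160 exposures of 100 ms, about 216 seconds of light, so some is plausible. But a vesicle holding many dye molecules should fade gradually from the start, along with its equally illuminated neighbours. Ours hold steady and then drop within minutes, each at its own time. Three minutes adds under 4 seconds of light, so that vesicle's bleaching rate would have to jump enormously while its neighbours' did not. Abrupt bleaching is typical of single molecules, but those vanish between frames.

Next, reading brightness as cargo content assumes that the dye behaves inside an endosome as it does in neutral buffer. Fluorescein would fail here, because acidification quenches it. HiLyte Fluor 488 is largely insensitive to pH over the endosomal range, so that assumption holds. We also need the vesicle to stay in view, and these remain docked and in focus as they dim.

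We should therefore interpret the fading as discharge of labelled cargo from individual vesicles, since photobleaching does not explain the pattern. Normalising each trace to its neighbours will remove any slow background bleaching. The fading alone does not tell us whether the cargo enters the nucleus or the cytosol.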